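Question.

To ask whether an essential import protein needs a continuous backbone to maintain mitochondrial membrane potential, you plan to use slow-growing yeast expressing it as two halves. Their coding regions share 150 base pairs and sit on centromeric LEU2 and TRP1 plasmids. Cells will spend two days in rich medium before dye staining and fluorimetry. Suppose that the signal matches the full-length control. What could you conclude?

Model answer. Very little, because a costly alteration is being judged after many generations with no confirmation that it is still there. Cells spared a cost multiply faster, and a bulk measurement increasingly reports on them. Likewise, cultured cells edited using a toxic delivery reagent can become scarcer with passaging, probably because less exposed neighbours outpace them.

The spared cells here would carry a reconstituted gene, probably formed by recombination within the shared 150 base pairs. They would pull the signal towards normal, so the backbone could be declared dispensable using cells in which it is continuous.

Survival does not guarantee that both plasmids persist unchanged: intact protein can be back after a single night in rich medium. Repeat the experiment from a verified stock, selecting for both markers in medium without leucine and tryptophan on every plate and in every flask. Treat the doubly marked control identically. Immunoblot part of each stained culture, and accept a normal potential as evidence only if both halves are present and full-length protein is undetectable.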